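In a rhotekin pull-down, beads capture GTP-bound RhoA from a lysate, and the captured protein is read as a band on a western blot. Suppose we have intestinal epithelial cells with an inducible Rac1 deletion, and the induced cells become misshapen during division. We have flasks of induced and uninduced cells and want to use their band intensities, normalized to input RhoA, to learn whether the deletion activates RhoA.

Each band sums contributions from every cell lysed. Let normal activity be a, and let deletion multiply it by k in a phase occupied by a fraction f of cells. With everything else equal, mutant activity is (1 − f)a + fka. Dividing by a gives the measured ratio:

R = 1 + f(k − 1).

A tripling in one tenth of the cells thus gives 1.2, easily lost in blot variation. Raising f to 0.8 gives 2.6. Loading more lysate leaves f unchanged, so the remedy is to enrich the relevant phase.

For Rac1 loss, the leading candidate is G2, although its generality is uncertain. Treat both populations with around 9 µM RO-3306 for 16–20 hours, and test phase specificity with parallel asynchronous and double thymidine G1/S cultures.

The derivation also assumes matching phase composition. Verify this by DNA content and low phospho-histone H3, and lyse on ice directly from arrest, before either population advances into mitosis. Pull down from equal protein and calculate R separately for each condition in at least three independent experiments.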